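A flat, vacuolated cell from rat fat can stain for O4, a standard badge of myelin-forming oligodendrocytes. The reprogramming factor Sox10 is enough to switch O4 on without completing the conversion, so counting stained cells exaggerates success.

In stool from people with short bowel syndrome, several genes used to identify a bacterial bile acid pathway turn up even when its products are nearly absent. Other bacteria probably contribute similar genes. In both examples, an identifier used in unfamiliar circumstances takes in more than its intended population.

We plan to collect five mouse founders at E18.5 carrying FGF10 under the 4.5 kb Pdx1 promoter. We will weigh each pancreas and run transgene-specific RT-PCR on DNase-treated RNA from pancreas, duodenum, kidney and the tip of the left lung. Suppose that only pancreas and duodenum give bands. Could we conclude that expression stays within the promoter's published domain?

The claim is one of exclusivity, supported by a small survey under altered conditions. Populations that such a survey skips are easily recorded as negative.

| Part | Fat cells | Stool | Embryos |
|---|---|---|---|
| Identifier | O4 | Pathway genes | Pdx1 promoter |
| Intended target | Converted cells | Pathway carriers | Pancreas, duodenum, posterior stomach |
| Also included | Partly converted cells | Probably other bacteria | Early lung cells |

The comparison warns that the domain may be drawn too small. Where it extends has to be learned from this system. Normal lung shows weak PDX1 at E12.5 and none detectable by E14.5, but FGF10 probably sustains the expressing progenitors. On limited evidence, about half of founders develop severe lung malformation with local transgene expression. Sometimes only one lobe is abnormal, so a blank from the left tip cannot clear the organ.

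The conclusion would therefore be unsafe. Treat lung as an expected expression site. Inspect all five lobes for enlargement and widely spaced terminal branches, and assay each separately against nontransgenic littermates. Add in situ hybridization at several levels, because strong expression may occupy only small clusters.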